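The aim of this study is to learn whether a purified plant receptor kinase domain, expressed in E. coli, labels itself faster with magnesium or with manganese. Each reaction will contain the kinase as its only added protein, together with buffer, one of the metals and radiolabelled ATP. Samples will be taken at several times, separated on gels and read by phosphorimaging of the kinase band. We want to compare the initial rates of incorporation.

Compare the rates of label incorporation directly, using the standard autophosphorylation time course.

Extra controls are needed when phosphosites on a bacterially expressed substrate are identified by mass spectrometry and credited to an added kinase. Sites can then appear with ATP alone. That finding varies between labs, so each substrate batch should be checked with replicated kinase-free reactions. Here, there is no separate substrate preparation and no spectrum to assign. The readout counts only radioactive phosphate added during the reaction, so any phosphate acquired in the host is invisible.

1. Prepare at least three separate reactions for each metal from the same kinase stock. Keep the protein, ATP, specific radioactivity, metal concentration and temperature equal, so that the identity of the metal is the only planned difference.
2. Start each reaction by adding ATP. Withdraw equal volumes at the chosen times, and stop them immediately in SDS sample buffer with EDTA. Include a sample stopped before ATP addition to define the baseline.
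3. Run samples from both metals on the same gels, so that differences between gels are not mistaken for differences in rate. Run free ATP well clear of the kinase band.
4. Stain for protein, dry the gels and expose them together. Keep the exposure within the imager's linear range, since saturated bands would understate incorporation.
5. Measure each kinase band, subtract the local background and the baseline, and divide by the protein stain to correct for loading.
6. Plot the corrected signal against time and fit the early, linear portion for each reaction. If the curves level off too quickly, repeat with earlier sampling.
7. Report the mean slope for each metal and the difference between them, with a confidence interval calculated from the separate reactions.

Proceed with this design, and conclude that one metal supports faster labelling under these conditions if that interval excludes zero.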